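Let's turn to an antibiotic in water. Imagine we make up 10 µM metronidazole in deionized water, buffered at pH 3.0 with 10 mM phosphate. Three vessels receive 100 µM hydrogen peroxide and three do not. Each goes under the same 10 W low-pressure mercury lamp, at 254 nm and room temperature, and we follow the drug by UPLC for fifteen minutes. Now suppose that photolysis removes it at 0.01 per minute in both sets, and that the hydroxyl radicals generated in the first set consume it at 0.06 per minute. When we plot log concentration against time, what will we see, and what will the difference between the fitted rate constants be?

Metronidazole is polar and nonvolatile, so very little should leave the solution for the vessel walls or the air, and it will not hydrolyse appreciably in fifteen minutes at pH 3. Once peroxide is added, direct oxidation becomes a possible extra route, both in the vessel and while samples await injection. To inflate the difference by even a tenth, it would need to run at 0.006 per minute, which at 100 µM peroxide means a rate constant of 1 M⁻¹ s⁻¹. That is implausibly fast for unactivated peroxide attacking an electron-poor nitroimidazole, and clean buffer supplies little iron for Fenton chemistry.

Under the lamp, the drug divides between photolysis and radical attack. Peroxide absorbs only about 0.002 per centimetre at this concentration, so it barely shades the drug, consistent with your equal photolysis rates. Peroxide consumption and scavenging by products could change the radical concentration and bend the plot. However, peroxide starts in tenfold excess and photolyses slowly, while products partly replace the parent as scavengers. Your stated 0.06 per minute already describes the share of radicals that reach the drug, so it needs no further scavenging correction.

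The lost drug becomes hydroxylated, denitrated and ring-opened products, which a suitable UPLC method separates from the parent. The peak therefore measures remaining metronidazole, even though much of the reacted carbon stays in solution.

You should see two essentially straight lines, because parallel first-order rate constants add. On a natural-log plot, the slopes will be −0.01 per minute without peroxide and −0.07 per minute with it, leaving about 8.6 and 3.5 µM after fifteen minutes. The fitted rate constants will differ by 0.06 per minute, which is the hydroxyl radical contribution. If you use base-ten logs, multiply the slope magnitudes by 2.303 to recover these constants.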